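Chemical mass balance is meant to say how much airborne carbon comes from each source, using marker compounds as fingerprints. I was surprised to read that leaving out gas combustion, a minor contributor, can markedly raise the garbage-burning share with little loss of fit. Probably the other sources have to take up the markers that gas would have explained.

My other reading was on dating evolutionary trees. Choose the root by a quick regression and freeze it, and any misplacement forces branch durations that disagree with their mutation counts. Estimating root and dates together avoids this. In both cases, something decided in advance passes its error to whatever is estimated afterwards.

Now for my own job.

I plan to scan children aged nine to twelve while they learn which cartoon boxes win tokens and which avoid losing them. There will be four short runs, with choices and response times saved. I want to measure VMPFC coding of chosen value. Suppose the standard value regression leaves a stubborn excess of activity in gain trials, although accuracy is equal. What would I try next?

I'd be tempted to tinker with learning rates, but what have I frozen? My source list lacks confidence, so chosen value could be taking its share, as garbage probably takes that of gas. Adults feel about five percentage points surer when seeking gains than when avoiding losses, at equal accuracy, and their VMPFC appears to follow this. If children are similar, which needs checking, I'd overstate value coding and misread the leftover activity.

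Unlike a misplaced root, this can't be repaired by refitting existing data. Neither accuracy nor speed replaces a rating. I'll ask the children how sure they are after every choice, before feedback. I'll z-score ratings and chosen value within child and run, across both conditions, then put them in one GLM with orthogonalisation off. I'll compare the coefficients and see whether value survives.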